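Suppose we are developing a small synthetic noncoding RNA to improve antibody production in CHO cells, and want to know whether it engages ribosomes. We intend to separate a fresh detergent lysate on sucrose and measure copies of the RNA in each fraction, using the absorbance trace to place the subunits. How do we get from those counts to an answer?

Each count records where RNA ends up after extraction and sedimentation. We can therefore define

R = (copies at 40S or heavier) / (copies in all fractions).

R measures comigration, which need not equal the share bound in cells. Indeed, an RNA associated with ribosomes in human cultures can run light natively, with R rising as formaldehyde reaches 2%, well past ordinary doses. Whether our construct does so is an open question, so we need R at 0, 0.5, 1 and 2%.

Fixative might also capture bystanders, so we need the same ratio, C, for an unrelated cytoplasmic small RNA of similar abundance. Finally, we count only what is extracted, so we need lysis yield, Y.

To obtain these, use two 80% confluent 15 cm dishes per dose. Apply cycloheximide at 100 µg/mL for 5 minutes and maintain it throughout. Rock in serum-free medium containing methanol-free formaldehyde (10 minutes, room temperature), bring glycine to 100 mM, and rinse twice in cold PBS. Suspend in 5 mM Tris pH 7.5, 2.5 mM MgCl₂ and 1.5 mM KCl containing DTT and protease and RNase inhibitors. Add 0.5% each of Triton X-100 and deoxycholate, and sonicate on ice (microtip, about 30% output, 5 × 10 seconds). Centrifuge at top speed for 10 minutes, pass through a 0.45 µm filter, and measure Y.

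Sediment through 10–50% sucrose containing 20 mM HEPES pH 7.6, 100 mM KCl, 5 mM MgCl₂ and inhibitors (SW32, 32,000 rpm, 2.5 hours). Combine 400 µL portions with 200 µL of 3× PBS, 6% sarkosyl, 30 mM EDTA and 5 mM DTT. Digest with 0.4 mg proteinase K, shaking for one hour each at 42°C and then 55°C. Purify and quantify both RNAs.

The decision follows. Substantial R at zero dose means native gradients suffice. R and C both staying low justifies no association claim. R and C rising alike suggests bystanders, so decrease the dose. If R alone rises, select the smallest dose with near-maximal R and good Y, even though peaks broaden. Then establish association in unfixed cells by comparing ribosomal protein blots of aptamer-tagged RNA and aptamer-only pulldowns.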